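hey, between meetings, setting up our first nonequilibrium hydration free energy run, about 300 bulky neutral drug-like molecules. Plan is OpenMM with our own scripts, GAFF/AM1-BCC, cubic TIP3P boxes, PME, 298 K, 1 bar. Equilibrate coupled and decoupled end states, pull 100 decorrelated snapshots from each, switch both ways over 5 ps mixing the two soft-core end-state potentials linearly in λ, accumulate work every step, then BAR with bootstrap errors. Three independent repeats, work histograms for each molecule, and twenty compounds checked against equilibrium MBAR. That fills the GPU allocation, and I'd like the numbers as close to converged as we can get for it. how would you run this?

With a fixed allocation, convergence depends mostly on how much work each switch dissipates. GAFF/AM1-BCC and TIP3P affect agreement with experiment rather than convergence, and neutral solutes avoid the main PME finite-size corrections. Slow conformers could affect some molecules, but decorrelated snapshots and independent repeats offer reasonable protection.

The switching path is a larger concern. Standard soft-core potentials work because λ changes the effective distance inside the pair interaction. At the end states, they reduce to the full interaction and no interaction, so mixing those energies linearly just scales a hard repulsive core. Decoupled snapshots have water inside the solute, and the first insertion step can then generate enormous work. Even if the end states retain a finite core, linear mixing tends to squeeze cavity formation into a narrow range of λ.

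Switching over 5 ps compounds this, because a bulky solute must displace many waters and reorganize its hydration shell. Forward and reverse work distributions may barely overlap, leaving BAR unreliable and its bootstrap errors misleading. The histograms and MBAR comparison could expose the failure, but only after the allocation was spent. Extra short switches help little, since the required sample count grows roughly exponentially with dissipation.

What could lower dissipation without spending more time? Your soft-core end states should keep overlaps finite, but no fixed schedule responds to whether the water has actually moved. The remedy is suggested by experimental results rather than derivable from your setup: enveloping distribution sampling, with negative s and a moving offset, couples lagging configurations more strongly and opens the cavity sooner. It usually gives a modest improvement for bulky solutes, though the evidence covers only one force field.

Keep the soft cores and replace linear mixing with U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]. Your equilibrations supply the mean μ and standard deviation σ of U_B − U_A in each state. Use E = (1−λ)μ_A + λμ_B and s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B), include the offset's motion in the work, and add E(1) to the A-to-B estimate. Check for lower dissipation than linear mixing on the largest MBAR compounds, then run the rest at 5 ps.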